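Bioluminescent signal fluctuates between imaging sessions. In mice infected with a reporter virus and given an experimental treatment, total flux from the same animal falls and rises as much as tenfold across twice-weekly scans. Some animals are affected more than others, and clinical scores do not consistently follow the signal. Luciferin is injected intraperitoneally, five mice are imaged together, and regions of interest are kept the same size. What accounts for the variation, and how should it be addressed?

The likeliest cause is inconsistent luciferin delivery. Intraperitoneal injections sometimes enter gut, fat or subcutaneous tissue, producing low readings that recover at the next scan without any clinical change.

- To test delivery, reinject any unexpectedly dim mouse and image again after 10 to 15 minutes. A large rise implicates the injection. Use 150 mg/kg from single-use aliquots, and consider subcutaneous dosing, which fails less often.
- Timing matters because five mice injected in sequence sit at different points on the uptake curve. Image every two minutes for about 30 minutes and use each animal's peak, which can shift with illness.
- Posture and fur alter how much light escapes, even with identical regions of interest. Keep orientation, shaving, anaesthesia and stage temperature consistent, and watch for skin pigmentation after hair removal in black mice.
- Bright neighbours can inflate weak signals. Use dividers, avoid saturation and check that dim readings are well above background.

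In the existing data, isolated dips suggest failed injections, whereas whole groups moving together suggest the substrate or instrument. Set a reimaging rule in advance, apply it to all groups and analyse log-transformed flux.

If swings persist, compare flux with tissue titres or RT-qPCR. Real rebound should raise both, while abundant virus with little light suggests reporter loss.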